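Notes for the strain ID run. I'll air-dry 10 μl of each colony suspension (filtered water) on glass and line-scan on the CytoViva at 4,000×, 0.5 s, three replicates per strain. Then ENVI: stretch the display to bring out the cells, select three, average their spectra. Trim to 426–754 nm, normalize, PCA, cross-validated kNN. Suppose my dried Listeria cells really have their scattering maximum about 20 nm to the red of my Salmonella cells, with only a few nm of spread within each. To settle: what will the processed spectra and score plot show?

The signal begins as lamp light scattered by a dried cell. Filtered water leaves little residue, although medium carried over from the colony can collect at the drop's rim. Cells touching that crust, or lying in clumps, would contribute extra scattering, but selecting isolated cells largely avoids it.

The light collected by the objective then reaches the spectrograph and camera, so the recorded spectrum is the cell's scattering multiplied by the lamp output and instrument response. No lamp correction is listed, and normalization removes overall brightness while leaving that envelope in place. Broad scattering peaks will therefore be pulled toward the envelope's maximum, and their apparent separation may be well under 20 nm. However, the same envelope multiplies both strains, so Listeria still has relatively more red light. Hiding this would take spectral drift or noise comparable to the strain difference, which is unlikely with a stable lamp and unsaturated pixels.

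The ENVI stretch might seem to threaten the spectra next, but it only maps stored values to screen brightness. Extracted spectra come from the unchanged data cube. The stretch could favor picking brighter cells, but with only a few nanometers of spread within each strain, that choice cannot plausibly erase 20 nm. Averaging then reduces cell-to-cell variation, and trimming discards the noisy ends while keeping the difference, provided the peaks lie within 426–754 nm.

The processed spectra should therefore form two similar, broad families, with Listeria displaced to the red and relatively weaker on the blue side. The score plot should show two separate groups, most likely along PC1, whose loading will have opposite signs on either side of the peak. Cross-validated kNN should classify them almost perfectly, with k kept to one or three if there are only three averaged spectra per strain. Dividing by a lamp reference is needed only to recover the true peak positions and the full shift.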